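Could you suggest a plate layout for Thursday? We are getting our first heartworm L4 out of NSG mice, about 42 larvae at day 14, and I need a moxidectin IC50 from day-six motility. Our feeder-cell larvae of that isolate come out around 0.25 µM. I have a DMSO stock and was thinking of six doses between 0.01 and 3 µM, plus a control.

Go much higher, because your midpoint will probably be in the tens of micromolar. Feeder-cell larvae wriggle convincingly but are developmentally stunted, which may explain why so little drug stops them. At 3 µM you could see almost nothing.

Put six larvae each into vehicle, 0.3, 3, 10, 30, 60 and 100 µM. That reaches 400 times your current IC50. Before Thursday, look for precipitation in complete medium, and consider 200–300 µM only if it stays in solution. Match the control to your highest DMSO level and quote nominal concentrations. Plate age-matched cultured larvae too, checking whether they are shorter and less completely moulted.

Fit day-six percentage immotile to bottom + (top − bottom) × C/(IC50 + C), with C as the dose. Should no usable dose stop half the larvae, report the IC50 as greater than the highest one. Without a top plateau, it is approximate.

My forecast has little data behind it, so rely on your paired groups. A high value alone would not mean your isolate is resistant.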